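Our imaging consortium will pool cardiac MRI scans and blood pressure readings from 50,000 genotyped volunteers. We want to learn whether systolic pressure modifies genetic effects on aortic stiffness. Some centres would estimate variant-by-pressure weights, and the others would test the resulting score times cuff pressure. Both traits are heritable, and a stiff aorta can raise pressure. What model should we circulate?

Use pressure's additive polygenic score in the product: stiffness ~ S_add + pressure + S_int + S_int×S_pressure + covariates. Train it alongside stiffness's additive and interaction scores at the discovery centres. If stiffness markedly modifies genetic effects on pressure, multiplying by cuff readings embeds stiffness in its own predictor, producing false positives.

Repeat the scans and test with the traits switched, correcting for both directions. An asymmetric result is a lead rather than proof. Circulate both models, and make any directional claim conditional on simulations with your genotypes showing false positives around 5% and adequate power for each.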